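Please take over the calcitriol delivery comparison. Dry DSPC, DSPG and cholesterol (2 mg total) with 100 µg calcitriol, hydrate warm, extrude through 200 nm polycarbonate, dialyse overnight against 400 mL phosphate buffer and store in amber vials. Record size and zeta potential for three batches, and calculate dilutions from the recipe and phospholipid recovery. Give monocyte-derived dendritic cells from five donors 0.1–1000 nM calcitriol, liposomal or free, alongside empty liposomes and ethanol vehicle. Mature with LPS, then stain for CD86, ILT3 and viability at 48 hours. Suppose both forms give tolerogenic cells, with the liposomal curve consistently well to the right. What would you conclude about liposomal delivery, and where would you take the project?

A rightward shift means lower potency only if both concentration axes are correct. Free calcitriol is diluted directly from stock, whereas the liposomal dose assumes that the drug stayed with the phospholipid throughout preparation.

That assumption is doubtful. The recipe contains roughly 7 to 8 mol% calcitriol, a substantial load for a tightly packed DSPC and cholesterol bilayer. With hydroxyl groups at both ends, calcitriol fits less comfortably than cholesterol, and excluded drug can remain on the flask or be caught on the extrusion membrane. Dialysis provides another exit. The entire 100 µg in 400 mL would be only 0.25 µg/mL, so poor water solubility cannot be trusted to prevent escape, and tubing and vessel surfaces can adsorb more. Phospholipid recovery, size and zeta potential could all look normal after most of the drug had gone. Tolerogenic cells offer little reassurance, because even 1% retention would supply 10 nM at the top dose, which is plausibly active.

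Other explanations carry less weight for now. Amber vials limit light damage during storage, although warm processing could cause some isomerization. Empty liposomes control for lipid effects on CD86 and ILT3, while the vehicle and viability measurements cover ethanol and toxicity. Slow release or limited uptake could truly shift the curve, but either would look much like underdosing. Consistency across batches and donors cannot separate them, since the same process would lose a similar fraction each time.

The supportable reading is that the preparation has tolerogenic activity, with unknown potency relative to free drug. The risk of an overstated dose is high, though its size is uncertain. The next step is to measure intact calcitriol in each finished batch by HPLC after solvent disruption and replot against that dose. If the curves converge, the project should turn to loading and retention. If the gap persists, release and uptake become worth investigating.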